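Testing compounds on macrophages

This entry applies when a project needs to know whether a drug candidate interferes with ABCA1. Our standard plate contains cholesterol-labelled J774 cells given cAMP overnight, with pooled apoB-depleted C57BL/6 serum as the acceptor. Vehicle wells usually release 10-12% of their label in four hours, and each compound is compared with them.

A quick comparison of totals could pass a complete ABCA1 blocker as inactive.

1. Expect full inhibition to remove only about 1 percentage point (0-2), because mouse serum collects cholesterol mostly by other routes. Thresholds borrowed from human serum demand too much.
2. Run compound and vehicle with and without cAMP, in triplicate or more. Compare their blank-corrected increments (induced minus uninduced), because these approximate ABCA1 activity.
3. Measure your pool's increment first, because this range is thinly documented. If noise obscures it, use lipid-free apoA-I, which responds severalfold to induction.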